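Can tissue look normal when many of its cells have lost a receptor? In conditional knockout mice it can. A brain region may stain almost fully for the receptor's RNA, because the stain is nonlinear and expressing neurons probably obscure the others.

Cultured cells can mislead too. The receptor US28 keeps signalling strongly even when too scarce to see on a blot, probably because little is needed to occupy the downstream pathway. Neither readout falls in step with what it represents.

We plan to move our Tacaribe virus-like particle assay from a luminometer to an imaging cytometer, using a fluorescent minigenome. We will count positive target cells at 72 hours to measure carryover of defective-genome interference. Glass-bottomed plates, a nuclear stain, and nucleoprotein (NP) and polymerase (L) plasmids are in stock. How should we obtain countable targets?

Scoring cells as positive invites strong amplification, which can make a diminished input look complete. Delivered minigenome stands where the remaining receptor did, and fluorescence where the stain or signalling did. With nanoluciferase, extra NP and L in targets raise signal but largely conceal interference despite reduced packaging, probably by relaxing competition. Suspect the same false negative in imaging. Fluorescence is usually less sensitive, however, so check whether helpers can be omitted.

1. Start with untransfected targets, and keep them as the primary readout if counts clearly exceed background from producers lacking L.
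2. Confirm that diluting the supernatant lowers the count.
3. Split supernatants between untransfected and supplemented targets, normalising each set to its control without the defective genome. Inhibition confined to untransfected cells would indicate masking.
4. If helpers prove essential, scale them to well area, titrate them, and repeat the dilution check before accepting any negative.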